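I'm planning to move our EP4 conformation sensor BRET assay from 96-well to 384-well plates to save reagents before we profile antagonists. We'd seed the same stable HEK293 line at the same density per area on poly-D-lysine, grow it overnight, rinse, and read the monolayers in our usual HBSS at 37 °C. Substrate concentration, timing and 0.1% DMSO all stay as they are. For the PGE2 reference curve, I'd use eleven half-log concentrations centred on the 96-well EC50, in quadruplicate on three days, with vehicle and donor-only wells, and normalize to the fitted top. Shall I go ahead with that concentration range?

Eleven points at half-log spacing cover five log units, so you would run from about 300-fold below the 96-well EC50 to about 300-fold above it. With a Hill slope near one, that takes you from under 1% to over 99% of the response, with roughly three points near each plateau and five across the transition. The upper plateau matters most here, since you are normalizing to the fitted top.

The range would only let you down if potency moved a long way in the smaller wells. Even a tenfold rightward shift would leave your highest concentration at about 97% of maximum, and I see little reason to expect a shift that large. The cell line, density per area, buffer, temperature, substrate, timing and DMSO are all unchanged. A conformation sensor also reports at the receptor itself, so its EC50 is much less sensitive to modest expression differences than an amplified readout such as cAMP would be.

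What does change is the geometry. More plastic per unit volume could increase adsorption, and a different volume per cell could alter ligand depletion at the lowest concentrations. But at ordinary working volumes the liquid depth, and therefore the receptor concentration, is similar in the two formats, and any modest loss of PGE2 falls well within the margin you have allowed. Evaporation at the plate edges might add scatter, but it would hardly push the transition out of a five-log window.

You will also have fewer cells per well and so fewer photons. Because BRET is a ratio, that should mainly affect precision and leave the midpoint where it was. Quadruplicates on three days will show you how much precision you have, while the vehicle wells define the baseline and the donor-only wells account for bleed-through. A separate range-finding plate would only tell you what this experiment already will.

Yes, go ahead with that concentration range as planned.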